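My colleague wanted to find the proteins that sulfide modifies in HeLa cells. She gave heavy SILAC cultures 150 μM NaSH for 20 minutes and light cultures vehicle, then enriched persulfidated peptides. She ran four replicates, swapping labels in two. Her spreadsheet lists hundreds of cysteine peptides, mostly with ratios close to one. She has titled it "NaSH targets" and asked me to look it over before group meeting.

The title goes beyond the data. Untreated cells also yield many enriched peptides, so only an increase over vehicle demonstrates induction. Sulfide cannot modify reduced thiols directly, and a pulse this short may raise almost no sites, even when polysulfide or hours of slow donor would raise most.

She should first confirm that she divided her ratios by the median of non-cysteine peptides in the unenriched input, because centering the eluate would hide a broad rise.

Her most useful next step is to run vehicle, fresh NaSH, and a positive control of 200 μM Na₂S₄ for 30 minutes. If only the polysulfide shifts the distribution, she can report no detectable NaSH induction among the sites measured. If neither does, she should examine her reagents, enrichment, and normalization.

She should not assume the outcome. Findings vary between labs, and sulfide salts can increase total persulfidation in other cells after 1 to 24 hours. The reason is untested, so a tag-switch gel of identically treated HeLa cells is a worthwhile cross-check.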